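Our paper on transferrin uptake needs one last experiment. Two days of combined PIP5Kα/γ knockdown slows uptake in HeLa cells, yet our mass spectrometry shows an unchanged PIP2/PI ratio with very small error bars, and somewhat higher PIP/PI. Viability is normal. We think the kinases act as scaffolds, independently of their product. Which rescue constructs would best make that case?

First establish that PIP2 was preserved. This knockdown can lower PI in viable cells, concealing PIP2 loss and inflating PIP/PI. How widely that happens is unknown, so compare PI, divided only by its internal standard, between identically seeded cultures, alongside cell counts. Trust the ratios only if the confidence interval excludes a consequential shift. Otherwise, express standard-corrected PIP2 per cell or protein. If that is too noisy, report it as undetermined and titrate a pan-PIP5K inhibitor for about 30 minutes, rechecking PI. Hold the scaffold claim and constructs until then.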